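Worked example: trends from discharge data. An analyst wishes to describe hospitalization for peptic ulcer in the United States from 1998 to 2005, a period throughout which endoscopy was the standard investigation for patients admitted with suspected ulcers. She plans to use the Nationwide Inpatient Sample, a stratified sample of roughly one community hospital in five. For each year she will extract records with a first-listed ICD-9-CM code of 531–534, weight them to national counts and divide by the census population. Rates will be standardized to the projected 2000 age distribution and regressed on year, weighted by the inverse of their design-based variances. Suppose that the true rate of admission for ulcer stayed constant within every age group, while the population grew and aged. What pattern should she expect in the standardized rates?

I'll start with the arithmetic. A growing population produces more admissions, and an ageing one raises the crude rate because ulcer admissions climb steeply with age. Dividing by each year's population removes the first effect, and applying fixed 2000 age weights removes the second. A fixed weighted average of constant age-specific rates is itself constant, so any trend would have to come from measurement.

Could the labels have drifted? Endoscopy can reveal that a suspected ulcer is really gastritis or duodenitis, moving the record out of 531–534 and mimicking a decline. But that creates a trend only if the share reclassified changes over time. To produce even a 10% fall, an additional one in ten would-be ulcer admissions would have to be relabelled by 2005. With endoscopy standard throughout and ICD-9-CM in use at both ends, I see no reason for a shift of that size. Reclassification should mostly affect the level of the rates, about equally each year.

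I also wonder about the sample, since hospitals are redrawn annually and more states joined during this period. That could move individual estimates a little, but each year is weighted to the national total for community hospitals, and her series begins with the 1998 redesign, so it does not straddle that break. I would expect modest wobble, mostly reflected in her design-based variances. Weighting the regression by those variances does not create a slope.

She should therefore expect essentially flat standardized rates, scattered by sampling error around a constant level, with a fitted slope near zero and a confidence interval that will usually include zero. The weighted national counts should rise, and the crude rate should edge upward as the population ages.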